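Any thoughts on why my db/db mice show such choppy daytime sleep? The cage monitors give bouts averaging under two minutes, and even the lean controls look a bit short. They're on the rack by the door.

My best bet is a real db/db phenotype with disturbance from the door on top. These mice are known to have fragmented sleep, and once diabetic they also drink and urinate far more. Short bouts in the lean controls suggest that traffic, light or drafts are affecting everyone.

Check your existing data first. Awakenings that coincide across cages and ease at weekends point to the door. Then move half the cages of each genotype to a quiet spot with similar lighting, allow about a week to settle, and record for 48 to 72 hours. If both genotypes improve, move the rest. The remaining gap is probably at least partly biological.

If moving changes nothing, look at the scoring. Motion-based monitors can end a bout at a single twitch, and a large mouse may trigger them more easily. Compare an hour or two with video, and if the mice stay asleep through the breaks, try bridging interruptions of up to about 10 seconds in both groups. Bout length depends heavily on that rule, so confirm with EEG in a few animals of each genotype if it is a main endpoint. If your monitors use beam breaks, check total sleep against EEG too, since beams can miss extra sleep in diet-induced obesity and might do so in db/db mice.

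Keep the db/db bedding dry too, since wet cages disturb sleep. They may need changing two or three times a week or more, so put the controls on the same schedule and exclude the hours after each change.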